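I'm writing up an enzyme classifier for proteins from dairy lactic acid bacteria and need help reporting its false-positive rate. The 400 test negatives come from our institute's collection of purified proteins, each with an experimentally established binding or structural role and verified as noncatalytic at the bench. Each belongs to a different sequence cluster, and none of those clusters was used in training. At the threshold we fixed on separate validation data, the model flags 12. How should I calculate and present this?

You can use the ordinary calculation. False-positive rates become inflated by hidden enzymes when negatives are chosen merely because a database lists no EC number or catalytic activity for them. Such sets need grading by their other annotations before the rate can be interpreted. Your negatives were verified experimentally, so that audit is unnecessary, and the 12 calls count as model errors.

1. Keep the threshold where you fixed it. Moving it after seeing the test results would make the estimate optimistic.

2. Confirm that all 400 proteins received a prediction, so that failed runs are not counted as correct rejections. You should have 12 false positives and 388 true negatives.

3. Divide the false positives by all negatives. This gives 12/400, or 3.0%, which corresponds to a specificity of 97.0%.

4. Attach a 95% Wilson interval, which behaves well for small proportions. Its limits are [p + z²/(2n) ± z√(p(1 − p)/n + z²/(4n²))]/(1 + z²/n). With p = 0.03, n = 400 and z = 1.96, they are about 1.7% and 5.2%. Having one protein per cluster makes it reasonable to treat the observations as independent.

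5. Give recall on your positive test proteins at the same threshold, with its own interval. A model can achieve few false alarms simply by rarely calling anything an enzyme, so readers need both figures.

6. List the 12 proteins and their scores in a supplement. Any features they share may guide the next version of the model, but keep all of them in the error count.

7. Describe how the negatives were selected and verified. The estimate applies to proteins resembling that collection, and proteins that purify readily may not represent a whole proteome.

Your results sentence could read: "At the prespecified threshold, the classifier flagged 12 of 400 experimentally verified nonenzymes, a false-positive rate of 3.0% (95% confidence interval, 1.7% to 5.2%)."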